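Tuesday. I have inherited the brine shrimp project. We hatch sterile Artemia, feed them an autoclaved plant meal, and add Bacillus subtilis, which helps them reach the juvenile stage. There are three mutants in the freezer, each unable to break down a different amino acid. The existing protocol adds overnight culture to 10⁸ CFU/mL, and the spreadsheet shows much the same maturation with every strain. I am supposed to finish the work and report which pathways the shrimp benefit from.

My first instinct is to repeat the protocol and measure body length too. But shrimp given that many cells are also getting a meal made from rich broth. It could contain the very metabolites a mutant cannot produce from plant meal, and better measurements would not remove it. If I start with few cells, they must build themselves from the diet. Dose is therefore the first thing to vary.

I know of support for this only from two fatty acid degradation mutants in mosquito larvae, and the nutritional explanation is inferred. I will need both doses to see whether it applies here.

1. I will wash the parent and mutants and test each at about 10³ and 10⁸ CFU/mL in one experiment, verifying doses by plating. All animals, including uninoculated controls, get equal food.
2. I will check that the parent reliably supports maturation at 10³. Otherwise I will titrate upwards and take the lowest dose that does.
3. I will house sterile nauplii singly, begin with five independent replicates, and record matured, stalled and dead animals daily over a fixed period suited to Artemia.
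4. I will plate the water over time, and rinsed, homogenised shrimp late in development. This matters most at the low dose, where a mutant might never establish.
5. I will fit the binomial mixed model `matured ~ strain * dose + (1 | replicate)` and compare each mutant with its parent within each dose, using Holm's correction.

If fewer shrimp mature while bacterial counts match the parent's, I have a likely metabolic contribution to confirm by complementation. Recovery at 10⁸ would indicate masking. If counts fall too, poor growth or colonisation could explain the loss. I will write "dispensable" only where the low-dose confidence interval excludes a meaningful loss, and I will state the dose and diet.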